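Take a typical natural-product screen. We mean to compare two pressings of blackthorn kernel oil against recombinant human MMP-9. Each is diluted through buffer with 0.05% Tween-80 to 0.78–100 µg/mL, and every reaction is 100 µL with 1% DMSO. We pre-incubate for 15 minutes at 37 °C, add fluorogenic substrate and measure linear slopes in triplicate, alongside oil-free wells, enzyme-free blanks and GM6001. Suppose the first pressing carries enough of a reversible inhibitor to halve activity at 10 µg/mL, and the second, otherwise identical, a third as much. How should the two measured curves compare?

We expect inhibition to follow the concentration of inhibitor, so the second pressing should need three times as much oil to match the first. That extra oil could distort the comparison if it held a lipophilic inhibitor away from the enzyme. However, 0.05% Tween-80 is roughly 500 µg/mL, far more than the 10–30 µg/mL of oil at the two midpoints. Any partitioning there will be governed mainly by the detergent, which both series share, so we can take the free fraction to be about the same.

Assuming simple one-site inhibition, we calculate the activity remaining, relative to oil-free wells, as 1/(1 + concentration/IC50). At 10 µg/mL, the first pressing leaves 50% and the second about 75%. At 100 µg/mL, they leave roughly 9% and 23%, and at the lowest dose both leave more than 90%. On a logarithmic concentration axis, we should therefore see two curves of the same shape, with the second shifted about threefold to the right, giving an IC50 near 30 µg/mL against 10 µg/mL for the first.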